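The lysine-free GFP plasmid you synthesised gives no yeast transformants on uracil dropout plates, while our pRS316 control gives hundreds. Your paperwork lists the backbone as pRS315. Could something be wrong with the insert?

The likely problem is the selection. pRS315 carries LEU2, whereas pRS316 carries URA3, so your transformants wouldn't grow without uracil whatever the insert. This result gives no reason to suspect the GFP.

Repeat the transformation with 100 to 500 ng and plate on leucine dropout, checking first that your strain is a leu2 mutant. Include a no-DNA control and empty pRS315 if you have it. Expect colonies in two to three days at 30°C.

If you need uracil selection, move the cassette into pRS316, which has the same polylinker, and if that was the backbone you ordered, raise it as an order error. Should empty pRS315 give colonies while this plasmid still gives none, check the DNA concentration and sequence the whole plasmid.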